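Dear student,

Have you ever wondered what else a reagent does while it does its job? In some RNA sequencing libraries, the copying step makes false tags containing the primer's own sequence, possibly because the enzyme copies the primer and then jumps templates. They survive selection like real tags, but putting a bulky group on the primer suppresses them.

An active step can thus make impostors that cleanup cannot recognise, and prevention may be easier than removal.

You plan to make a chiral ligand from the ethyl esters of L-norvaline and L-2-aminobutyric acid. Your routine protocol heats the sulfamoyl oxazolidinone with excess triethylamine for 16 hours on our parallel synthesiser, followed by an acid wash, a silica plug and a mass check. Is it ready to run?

Not yet. Your hot base corresponds to that overactive enzyme, and your α-hydrogens to its unintended substrate. Inverted product would have the right mass and probably pass your cleanup, so you would overestimate the ligand's purity. Unlike the primer, though, your molecule must stay as it is, so change the conditions.

Published oxazolidinone conditions can give diastereomer mixtures from aspartate and glutamate esters, probably by reversible deprotonation. For your esters this is a suspicion, but be ready for two substantial sets of NMR signals. I would heat the first hydrochloride with 3.3 equivalents of sulfuryl chloride for 24 hours without base, trapping the acidic gases. Couple the crude chloride in ice-cold dichloromethane, adding triethylamine last, then give it 30 minutes at room temperature. Measure the crude diastereomer ratio before scaling up.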